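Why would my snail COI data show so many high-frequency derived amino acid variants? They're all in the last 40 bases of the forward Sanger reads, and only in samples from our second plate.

These are almost certainly sequencing artefacts. Sanger quality decays at the end of a read, and a weaker run or poorer cleanup on plate two would repeat the same miscalls across samples. Random errors mostly change amino acids, and look derived because the outgroup lacks them.

Compare a few chromatograms from each plate with their reverse reads. Broad, overlapping peaks mean you should trim to about Q20 to Q30 and recall the consensus. If the peaks are clean, check for untrimmed reverse primer, which sits exactly there, or a miscounted base shifting the reading frame.

Should any variants survive, reamplify a few samples and sequence both directions alongside plate one controls. Otherwise, masking those 40 bases in every sample costs little, provided you keep the codons in frame.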